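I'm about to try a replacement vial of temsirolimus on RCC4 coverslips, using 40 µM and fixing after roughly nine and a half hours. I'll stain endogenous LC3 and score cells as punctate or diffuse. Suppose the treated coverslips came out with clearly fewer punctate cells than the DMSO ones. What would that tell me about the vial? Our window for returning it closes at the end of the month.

That result would fit a working vial. In RCC4, 40 µM temsirolimus lowers the proportion of heavily punctate cells at 9 hours, while S6 phosphorylation is lost. Autophagy consumes LC3-II as well as making it, and the drop probably reflects quicker clearance of autophagosomes, although reduced formation isn't ruled out. Fewer puncta alone won't certify the vial, so here is my plan.

1. Get some temsirolimus known to work, borrowing it if necessary. Test it against DMSO with your own dose, fixation time and scoring to establish the direction.
2. Do at least three runs without chloroquine, and use their spread to define an acceptable change.
3. Test the replacement in the same way.
4. Blot matching wells for phospho-S6 and total S6. Leave chloroquine out here too, since it can partly bring phosphorylation back.

If phospho-S6 persists, check the stock and your dosing before reading anything into the puncta. If it is gone, total S6 is steady and the change in puncta is within your range, keep the vial.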